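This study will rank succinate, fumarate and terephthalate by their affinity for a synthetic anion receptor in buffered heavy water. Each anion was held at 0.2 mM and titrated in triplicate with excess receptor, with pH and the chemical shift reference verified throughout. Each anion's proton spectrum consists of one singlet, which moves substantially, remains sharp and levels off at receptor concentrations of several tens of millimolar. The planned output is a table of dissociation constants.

The standard analysis fits one peak per compound, which can mislead when different protons on a molecule give different Kd values and the choice of peak decides the ranking. Here, all the protons in each anion are equivalent and give one signal, so there is no choice to make and nothing to pool.

We will therefore use the standard analysis. Each singlet will be fitted to δ = δ₀ + Δδmax·L/(Kd + L), where L is the receptor concentration. We will rank the anions by Kd, take confidence intervals from the triplicates, and report differences within uncertainty as unresolved.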